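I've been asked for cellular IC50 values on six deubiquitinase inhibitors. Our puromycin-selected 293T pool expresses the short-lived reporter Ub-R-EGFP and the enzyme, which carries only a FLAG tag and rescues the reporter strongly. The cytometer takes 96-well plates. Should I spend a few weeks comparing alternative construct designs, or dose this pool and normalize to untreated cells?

I'd be treating brightness as catalysis, although the cells contain a whole protein, with bulk as well as activity. Anything parked on a target can change its fate just by occupying it. That happens when USP7 is held on this reporter by a tight anti-GFP nanobody: even dead enzyme preserves the signal, possibly by shielding, and good inhibitors seem useless.

But that requires something to hold the enzyme there, and a FLAG tag doesn't bind EGFP. I have no tether to loosen. Nor do I need to introduce one, since recruitment is for enzymes that give too little rescue unaided.

So I'll use the existing pool. Each compound gets a dilution series for 16–24 hours, and I'll fit EGFP relative to untreated cells to obtain its IC50.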